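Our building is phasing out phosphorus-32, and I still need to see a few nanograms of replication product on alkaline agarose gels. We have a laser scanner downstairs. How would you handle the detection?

I would stain with SYBR Gold after the run. Neutralise a thin gel in 0.5 M Tris-HCl, pH 7.5, for two 20-minute washes, then stain at 1:10,000 in TAE for 40 minutes in the dark. Scan with the 473 or 488 nm laser. A few nanograms in a band should be visible, but check with a dilution series.

If the product is a broad smear or overlaps the template, incorporate a fluorescent dUTP at about 5 to 10% of the dTTP so that only new DNA shows. Confirm that it does not slow your polymerase, remove free nucleotide, and neutralise before scanning.

For still fainter products, incorporate digoxigenin-dUTP, blot onto nylon and detect by chemiluminescence. Compare your chosen method with phosphorus-32 while you still can.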